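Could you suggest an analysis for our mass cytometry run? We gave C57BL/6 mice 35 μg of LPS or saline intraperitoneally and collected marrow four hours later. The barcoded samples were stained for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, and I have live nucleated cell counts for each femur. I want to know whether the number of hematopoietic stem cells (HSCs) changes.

Define HSCs as live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in every sample. Multiply their fraction of live nucleated cells by that femur's cell count, then report CD201 signal separately.

Swapping Sca-1 for CD201 looks sensible because inflammation can induce Sca-1. However, HSCs sharply reduce CD201 within four hours of LPS, so requiring it creates false depletion, whether the antibody carries a metal or a dye. Conventional counts appear stable under your conditions. The evidence for that is limited, so compare Sca-1 and c-Kit distributions between groups.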